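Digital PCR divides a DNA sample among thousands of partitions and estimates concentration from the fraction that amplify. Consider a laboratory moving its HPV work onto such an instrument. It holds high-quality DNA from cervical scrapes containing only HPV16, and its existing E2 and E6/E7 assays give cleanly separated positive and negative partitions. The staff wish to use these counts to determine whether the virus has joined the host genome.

Precise counting does not widen what an assay can see. A genome broken in L2 still yields an E2-positive partition, because the sequence between the E2 primers survives. The targets must therefore span the region where breaks occur.

Divide E1 through L1 into five nearly contiguous, genotype-specific amplicons of 1–2 kb, representing E1, E2, E4/E5, L2 and L1. Measure each separately, along with an equally long E6/E7 reference. Avoid shearing the DNA or digesting it within any target. For each assay, the mean number of copies per partition is −ln(1 − p), where p is the positive fraction. At equal input, the smallest tile value divided by the reference determines the call.

The provisional qPCR bands are below 0.1 for integrated, 0.1–0.9 for mixed and above 0.9 for presumed episomal. Neither these bands nor efficient long amplification can be assumed on a digital platform. Prolong extension, establish the normal range with intact controls, and verify selected calls by junction sequencing. Excess episomes and complete tandem copies can still hide integration, while deleted episomes can mimic it.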